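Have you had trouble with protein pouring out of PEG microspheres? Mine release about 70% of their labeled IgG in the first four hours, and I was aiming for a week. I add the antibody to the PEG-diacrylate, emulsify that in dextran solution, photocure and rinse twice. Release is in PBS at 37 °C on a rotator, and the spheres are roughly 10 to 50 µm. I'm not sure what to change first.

This is a common problem, and I'd change the network first, because it is probably too open to hold IgG. The antibody is about 10 nm across and has at most 25 µm to travel, which takes seconds in water. Even slowing it a thousandfold only buys hours, so a week requires trapping or binding it.

Try PEG-diacrylate of about 2 and 3.4 kDa alongside your current material, and raise its overall concentration. Check that they still phase separate, since shorter PEG needs more polymer to do so. If you cure straight after vortexing, don't count on extra dextran to concentrate the droplets, because mixing may partly homogenize the phases. That is uncertain for diacrylates, so check the washed spheres' dry mass against wet mass. Incomplete curing also leaves a loose network, so purge with nitrogen and compare your usual exposure with double that.

The next suspect is where the antibody sits. IgG often prefers dextran or the interface, and concentrated PEG can precipitate it, so much of your load may be on the surface or in dextran pockets that become pores. Lowering the loading helps with precipitation, while adjusting salt and pH can shift partitioning. Also rule out free dye by passing some release medium through a 30 kDa spin filter. If the fluorescence goes through, desalt your stock.

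The quickest way to distinguish the others is confocal imaging after curing, after rinsing and at four hours. An evenly bright interior that fades indicates a loose mesh, while a rim or bright pockets indicate partitioning or precipitation. Measure the antibody in the dextran and both rinses too, since two rinses may leave carryover that looks like a burst. Four or five quick, cold washes are safer.

Tightening the mesh may leave some antibody permanently stuck. If so, I'd move to a tight, hydrolytically degradable multi-arm PEG network so that degradation sets the release rate, or add an Fc-binding ligand if the gel must stay soft. Whichever works, confirm that the released IgG still binds its target, because radical curing can damage it.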